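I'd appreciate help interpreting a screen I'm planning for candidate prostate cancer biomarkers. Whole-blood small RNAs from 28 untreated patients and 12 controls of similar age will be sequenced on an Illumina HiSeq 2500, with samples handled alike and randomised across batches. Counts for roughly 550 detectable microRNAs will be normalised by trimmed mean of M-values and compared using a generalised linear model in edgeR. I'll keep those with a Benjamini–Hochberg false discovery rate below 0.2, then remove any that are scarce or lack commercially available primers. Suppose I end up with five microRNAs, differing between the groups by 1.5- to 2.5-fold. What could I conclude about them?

You would have five reasonable candidates associated with prostate cancer in whole blood, ready for RT-qPCR testing in an independent cohort.

Could they be measurement artefacts? Counting noise mainly affects scarce microRNAs, which you remove, and edgeR models the variation between samples. Library biases should fall equally on both groups with your handling and randomisation, and TMM is sound provided most microRNAs are unchanged.

The lenient cutoff suits a screen. It allows about one false discovery in five on average, although that rate applies to the list before filtering. Expect the confirmed fold changes to be somewhat smaller, because selection favours overestimates. Diagnostic accuracy is for the follow-up to establish.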